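When does more signal fail to mean more product? Fat cells isolated in albumin carry some through washing. A total protein assay counts it alongside the cells' own scant protein and overstates the sample.

Similarly, a mutant shell protein can pellet abundantly from culture fluid without forming recognisable virus-like particles, probably because aggregates on membrane scraps sediment too. Each assay pools its target with something else.

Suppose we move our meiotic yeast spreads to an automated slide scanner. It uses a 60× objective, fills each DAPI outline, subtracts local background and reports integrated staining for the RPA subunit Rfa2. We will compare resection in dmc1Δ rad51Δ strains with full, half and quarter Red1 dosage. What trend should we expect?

A filled outline collects everything inside it, and a blank taken outside cannot remove unwanted contents. Here the counterparts of albumin and membrane scraps are large RPA clumps in DAPI-poor holes. They become more frequent as Red1 falls, so readings will probably rise, overstating the real increase in resection by an unknown amount.

Because clumps also form without resection, the scanner's total is not a safe measure of it.

1. Include rad50S versions of each strain, which make breaks but cannot resect them.
2. Turn off hole filling, and define clumps by large area and low DAPI in those controls.
3. Score clumps in at least 100 nuclei per strain.
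4. Measure chromosomal foci and tracks separately. The controls should approach baseline.
5. Determine tract length by hotspot Southern blot.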